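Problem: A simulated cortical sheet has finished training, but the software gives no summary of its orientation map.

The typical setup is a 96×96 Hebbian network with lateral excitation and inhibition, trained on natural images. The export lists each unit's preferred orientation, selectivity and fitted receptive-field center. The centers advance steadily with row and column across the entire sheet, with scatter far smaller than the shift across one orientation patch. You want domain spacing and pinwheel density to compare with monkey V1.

Diagnosis: First decide whether the sheet can stand in for cortex. It cannot when retinotopy is only local, as in standard topographic ICA. There, widely separated clusters may view one image location at conflicting orientations, so clustering has to be tested with units placed at their receptive-field centers. Your export shows centers progressing smoothly across the whole sheet. Each patch of units therefore corresponds to its own patch of visual space, and the ordinary sheet map is appropriate.

Solution: Measure the map directly.

1. Color the sheet cyclically by orientation θ, modulo 180°.
2. Form z = s·exp(2iθ), where s is selectivity, and take the domain spacing Λ as the wavelength at the peak of its radially averaged power spectrum.
3. Locate pinwheels where the zero contours of the real and imaginary parts of z cross.
4. Report density as the pinwheel count times Λ², divided by the area analyzed.

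Trim any border distorted by edge effects, and process the monkey maps with equivalent filtering before comparing values.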